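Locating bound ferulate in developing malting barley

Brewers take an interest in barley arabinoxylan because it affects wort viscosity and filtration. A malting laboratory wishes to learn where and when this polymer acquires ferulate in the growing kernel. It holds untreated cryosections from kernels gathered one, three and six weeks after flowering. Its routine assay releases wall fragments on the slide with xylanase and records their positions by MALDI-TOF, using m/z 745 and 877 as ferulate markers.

Immature kernels should be deacetylated during digestion if they show acetyl ladders. In young wheat, acetylated fragments at 743 and 875 are so plentiful that their M+2 isotopes bury both markers. The evidence comes from limited work on wheat, so begin by checking the barley.

1. Digest a section of each age with xylanase alone and look for peaks 42 Da apart. Assign sodium adducts as 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls. If no age shows these ladders, the routine assay will serve.
2. Otherwise, obtain an acetylxylan esterase, for example from family CE6, and establish that it does not hydrolyze a feruloylated standard. Alkali is no substitute, as it also releases ferulate.
3. Desalt the esterase and a GH11 endoxylanase into water. Include lichenase only if β-glucan is also wanted.
4. Apply the mixture as a fine mist, starting with about 5 U/mL xylanase at 0.3 µL/mm². Hold the slides at 40 °C in water-saturated air for three hours.
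5. Increase the esterase until the one-week sections lose their ladders. Use that mixture at every age, since deacetylation enlarges the pool of unmodified fragments. Keep adjacent xylanase-only sections as acetylation maps.
6. Spray the same amount of xyloglucan heptasaccharide on every section as an internal standard, because young tissue can respond many times more strongly.
7. Coat with DHB containing equimolar dimethylaniline, and acquire the images.
8. Make the decisive check, which is that 743 and 875 are absent while 745 and 877 remain. Where an acetylated peak lingers, subtract its predicted M+2 contribution, roughly 10% of its intensity, and regard small remainders as uncertain.
9. Compare ages by the ratio of feruloylated to nonferuloylated signal. Unequal ionization makes this a relative measure only.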